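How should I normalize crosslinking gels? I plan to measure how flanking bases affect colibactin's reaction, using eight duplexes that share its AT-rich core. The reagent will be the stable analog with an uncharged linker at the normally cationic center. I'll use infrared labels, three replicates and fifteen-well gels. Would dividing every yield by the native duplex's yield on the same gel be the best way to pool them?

Best answer: Your denominator is the favorite target of one molecule, but you're measuring another that lacks part of the recognition machinery. A part like that may help binding in one place and obstruct it elsewhere. Take it away, and the former best target can drop below those that used to be excluded.

For colibactin, the cation probably provides both attraction to the AT-rich groove and discrimination against guanine. All eight of your duplexes may thus be poor substrates. You would be dividing one faint band by another, and could read background noise as a large flanking effect.

The analog's preference can actually be reversed, with GC-centered sites reacting robustly despite the weak native signal. The evidence is limited to one analog, tested at a different pH from colibactin, so check before pooling anything.

Add matched single-site duplexes with one and both central pairs changed to GC. Run the whole set with producing bacteria too, including an isogenic nonproducer and matching pH as closely as you can. Choose each agent's subsaturating exposure on its own best substrate. For every lane, calculate crosslinked intensity over crosslinked plus uncrosslinked intensity, and pool those fractions. Attribute the flanking effects to colibactin only if the two agents agree in ranking and in mapped reaction sites.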